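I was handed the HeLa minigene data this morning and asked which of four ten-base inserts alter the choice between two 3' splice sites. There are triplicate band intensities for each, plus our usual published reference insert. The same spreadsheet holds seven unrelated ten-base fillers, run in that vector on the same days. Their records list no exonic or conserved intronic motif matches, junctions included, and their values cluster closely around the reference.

Can I trust the reference as my zero? I would worry if its only credential were a lack of exonic motifs, since an unnoticed intronic element could suppress the proximal site and conceal candidates that do likewise. But it agrees with seven unrelated, screened sequences in this very setup, so it shows no shift of its own.

I'll use it as planned. I will compute distal / (distal + proximal), run t tests against the reference at p below 0.01, and show each difference beside the fillers' spread. Nothing more needs cloning.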